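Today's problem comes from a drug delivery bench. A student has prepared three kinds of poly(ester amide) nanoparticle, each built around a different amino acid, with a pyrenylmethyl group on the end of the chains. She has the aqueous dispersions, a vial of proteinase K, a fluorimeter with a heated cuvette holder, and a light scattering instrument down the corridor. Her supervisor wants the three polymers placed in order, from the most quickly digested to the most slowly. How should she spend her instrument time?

Follow the rise in pyrene's third-to-first band ratio from the intact baseline, and rank the polymers by time to the peak.

You probably expected a fall as pyrene leaves an oily core. But these particles start near 0.61, much like pyrene in water, perhaps because the backbone is polar or the labels sit at the surface. Degradation takes them up to about 0.67–0.69. The ratio can then slip back, possibly as fragments aggregate, so a single reading of 0.65 could be early or late.

First, use purified particles stabilized with poly(vinyl alcohol), since unstabilized ones can give irreproducible spectra. Excite at 339 nm and scan 350–450 nm in fine steps, with excitation and emission bandwidths of 2.5 and 5 nm. Calculate R = I(387 nm)/I(376 nm), checking the maxima for small shifts.

Second, measure the intact particles and a control hydrolysed in 2 mM NaOH for 24 hours at 37 °C. The evidence covers few polymers, so this establishes the direction and range for yours. Read everything at one temperature, and check that neither base nor enzyme shifts R immediately.

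Third, combine about 6.5 µg/mL particles with 167 µg/mL proteinase K in water at 37 °C, alongside enzyme-free controls. Read every few minutes initially, then regularly until R levels off. The peak may take an hour or most of a working day.

Fourth, calculate ΔR = R(t) − R(0). Expect a rise of 0.03–0.08 that the controls lack. Three replicate standard deviations is a sensible threshold, though unvalidated. The earliest peak identifies the fastest polymer. Never convert R into percent degraded or call the decline recovery.

Finally, run light scattering in parallel at fixed detector settings. Expect roughly a third of the count rate to remain at the peak, which tells you digestion is unfinished. Distrust the noisy late size estimates, and confirm chain cleavage by mass spectrometry.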